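Dear student,

Anyone growing gut cells would assume that rising electrical resistance across the layer means tighter seals. Yet harmless and harmful yeasts alike raise it for hours, possibly just by settling there. Compared with yeast-free wells, even a damaging species looks protective.

Malaria researchers face something similar when they attach a candidate gene activator to the DNA-binding protein TetR. Releasing the fusion from DNA silences their reporter, but TetR can activate it unassisted. Both times, something particular is praised for what its plainer counterpart also does.

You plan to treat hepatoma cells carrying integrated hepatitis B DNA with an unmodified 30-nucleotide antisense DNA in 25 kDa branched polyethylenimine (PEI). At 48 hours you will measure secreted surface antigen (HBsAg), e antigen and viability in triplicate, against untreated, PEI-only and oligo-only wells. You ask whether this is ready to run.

None of your controls contains an assembled complex, and an assembly can act simply by being present, in ways its ingredients cannot. You lack the equivalent of the harmless yeast or bare TetR. Here, complexes with irrelevant short DNA can remove half or more of secreted HBsAg while sparing viability and e antigen, so a useless sequence could pass all your checks.

Please add a non-targeting 30-mer with the same backbone, strandedness, dose and PEI ratio. Plasmid won't serve, since it lacks the effect. Report specific knockdown as 1 − T/C, where T and C are the targeting and matched control signals, and then repeat the pair with a second carrier.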